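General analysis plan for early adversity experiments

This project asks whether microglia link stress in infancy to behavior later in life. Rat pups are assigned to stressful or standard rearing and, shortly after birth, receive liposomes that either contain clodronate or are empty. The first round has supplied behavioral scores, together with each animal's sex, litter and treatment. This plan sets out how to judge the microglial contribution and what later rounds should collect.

Most analysts would begin with a two-way model and declare mediation if only stressed vehicle animals perform poorly. Yet every animal in that model has been anesthetized, injected and exposed to particles that can disturb microglia. The same result would appear if stress were harmful only alongside that added burden.

Later rounds must therefore add saline and uninjected animals to each rearing condition. Compute the stressed mean minus the standard mean by treatment and sex, adjusting for litter, and put confidence intervals on the differences between those effects.

Impairment of similar size across the three controls, diminished by clodronate, points to microglia acting in stress itself. Impairment restricted to injected controls points to the procedure, and impairment restricted to empty liposomes points to the vehicle.

Direct evidence for such combined effects is lacking, so also compare unbranched microglial percentages one day after saline and vehicle. Verify the duration of depletion and its consequences without stress.

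Any first-round report must limit its claim to liposome-treated animals and acknowledge that the deficit could depend on their treatment.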